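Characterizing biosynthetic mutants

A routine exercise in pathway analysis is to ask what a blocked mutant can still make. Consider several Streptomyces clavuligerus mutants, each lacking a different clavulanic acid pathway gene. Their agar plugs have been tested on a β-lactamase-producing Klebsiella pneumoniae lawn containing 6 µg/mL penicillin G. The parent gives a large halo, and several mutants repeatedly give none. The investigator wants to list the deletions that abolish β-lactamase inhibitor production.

These plates cannot separate abolished production from reduced production. The customary dose suits the parent's plentiful clavulanic acid. A mutant making a little inhibitor probably leaves enough enzyme working to destroy so small an amount of penicillin, whereas at ten times the dose the same partial inhibition can stop growth. Neither the parent's halo nor consistent repeats establish sensitivity to such a mutant.

First, regrow the strains on soy agar. Cut plugs around days 7–8 and, where possible, earlier and later, since activity can come and go.

Second, and most importantly, place plugs of each strain on indicator plates containing 0, 6 and 60 µg/mL penicillin G. Each 100 mL of agar takes 0, 10 or 100 µL of a 60 mg/mL stock, respectively.

Third, inspect the controls. Sterile plugs must give no halo, and growth at the top dose must be confluent. With a thin lawn or a different indicator, titrate penicillin and use the most that permits even growth. Add a weak producer if one is available.

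Fourth, classify each strain. Penicillin-dependent halos at both doses indicate a candidate inhibitor, and a halo at 60 alone suggests weak residual activity. Clearing without penicillin reveals an antibiotic that may mask inhibition. Only strains blank throughout are scored "not detected," with medium, culture age and doses stated.

Fifth, confirm that methanol extracts prevent cell-free indicator extract from hydrolyzing nitrocefin, using solvent alone as a control. Ethyl acetate may miss polar compounds.

Sixth, look for clavulanic acid by HPLC of aqueous extracts derivatized with imidazole. Mutants making none can still give halos, even at the low dose. Early intermediates may be responsible, although this has not been established with purified compounds.

The higher dose rests on limited evidence and is not a proven optimum. Diluted clavulanate tested at both doses will show what sensitivity it adds locally.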